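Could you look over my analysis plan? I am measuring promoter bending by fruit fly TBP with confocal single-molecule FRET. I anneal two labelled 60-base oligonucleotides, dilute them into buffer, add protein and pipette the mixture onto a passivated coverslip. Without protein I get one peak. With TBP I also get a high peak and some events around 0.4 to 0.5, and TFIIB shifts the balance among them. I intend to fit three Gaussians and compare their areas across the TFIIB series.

Your plan suits this sample. Events in that range need special handling when DNA is mounted on an origami carrier, since protein and carrier together can create a background that resembles a bending state. Your preparation contains only a short duplex and protein. There is no carrier to produce that background, and holding the middle area constant could hide a real response to TFIIB.

1. Apply the same burst selection and corrections to every sample, and normalise the histograms.

2. Fit the protein-free sample with one Gaussian to locate unbent DNA.

3. Fit the protein samples with three Gaussians, letting all the areas vary, and inspect the residuals.

4. Calculate each population as A_i/(A_low + A_middle + A_high). Plot these against TFIIB concentration, with uncertainties from independent preparations.

Describe the middle component as an intermediate-FRET population. If you later want to claim a partly bent structure, make the usual checks for protein effects on the dyes and for exchange within a burst. You can go ahead with the population comparison now.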